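A nutrient-binding protein usually melts at a higher temperature when given its ligand. Yet a freshly purified one may not budge, probably because it still holds ligand from the cells that made it. Repeated dialysis can bring out the shift.

Immune reporter cells with a sugar receptor and extra signalling adaptor glow before any stimulus arrives, probably because they sense sugars already in the culture. In both cases, adding nothing is no guarantee of an untreated sample.

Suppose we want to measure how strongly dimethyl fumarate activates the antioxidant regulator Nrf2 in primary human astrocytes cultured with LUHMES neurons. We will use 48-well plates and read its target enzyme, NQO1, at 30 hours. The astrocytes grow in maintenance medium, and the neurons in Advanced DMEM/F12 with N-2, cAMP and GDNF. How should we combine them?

Sharing a well means new surroundings for one partner, and surroundings that already stimulate leave little for an addition to do. Vehicle wells could resemble the glowing reporters, and a good drug, like the true ligand, would seem inert.

Advanced DMEM/F12-based medium can indeed raise astrocytic Nrf2 activity, even without neurons, cAMP or GDNF, leaving roughly no induction in co-culture. The ingredient is unknown, so there is nothing specific to strip out. First test astrocytes alone in maintenance medium, the neuronal medium and Neurobasal/B-27, each with vehicle or 40 µM dimethyl fumarate. Choose a base that keeps the baseline near maintenance levels and preserves induction, then confirm induction and neuronal differentiation in co-culture.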